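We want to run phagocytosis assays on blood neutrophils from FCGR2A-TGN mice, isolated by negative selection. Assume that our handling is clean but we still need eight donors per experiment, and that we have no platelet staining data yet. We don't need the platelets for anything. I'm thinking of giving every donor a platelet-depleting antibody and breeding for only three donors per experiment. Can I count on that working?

Cutting to three donors now would build your breeding plan on the upper end of an uncertain gain. No, you can't count on it. Untreated mice of this strain can yield far fewer neutrophils, which costs animals, and depletion can give two to three times as many per mL. But the evidence for that size is thin, and yields may become more variable.

The reason is also unsettled. Platelet-bound neutrophils may be removed during selection, or depletion may raise circulating counts, for instance through inflammation. Yield per mL alone won't separate these explanations.

Begin with one untreated isolation. Count Ly6G-positive cells in the starting blood and the final product, and record the CD41-positive share of each. If you lose many cells although aggregates are rare at the start, troubleshoot the kit and recheck handling before injecting anything.

If aggregates are common and yield remains limiting, a depletion pilot is justified. Where your phagocytosis assay tolerates it, you could first split a sample and try EDTA or P-selectin blockade, which is cheaper but unproven.

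For the pilot, get the added procedure approved and assign donors to anti-GPIbα or an isotype control. The best regimen is unknown. General practice suggests about 2 µg/g intravenously, or 50 µg for a 25 g mouse, several hours to a day before collection. Depletion brings a bleeding risk, and mice with human FcγRIIA must be monitored for shock or thrombosis. Use CD41 to confirm that more than 90% of platelets are gone.

Isolate both groups identically, then compare neutrophils per mL of blood, activation and phagocytosis. Downstream assays appear unaffected by depletion, but that may not extend to yours.

Keep breeding for eight until you have that comparison. If yield rises while activation and phagocytosis are unchanged, adopt depletion and set donor numbers from your own yields.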